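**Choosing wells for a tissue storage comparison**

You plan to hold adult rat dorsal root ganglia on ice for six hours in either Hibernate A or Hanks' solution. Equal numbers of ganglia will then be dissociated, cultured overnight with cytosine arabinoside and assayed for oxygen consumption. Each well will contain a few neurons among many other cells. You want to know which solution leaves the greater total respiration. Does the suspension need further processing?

**Diagnosis:** No further processing is needed. Cell composition becomes an issue when a rate is to be credited to neurons or to glia. In overnight cultures of this kind, the abundant non-neuronal cells respire little by themselves, so an attribution based on abundance misleads. Sister wells with the neurons washed off are the check for such claims.

Your endpoint is the respiration of the whole preparation. Oxygen used by any cell counts toward it, and learning which cells used it would leave the ranking of the solutions unchanged.

**Action:** Split each rat's ganglia between the two solutions, matching spinal levels. Digest them identically and seed the same fraction of each suspension. Put both conditions on one plate with cell-free background wells. Calculate the corrected rate per starting ganglion, so that cells lost during storage count against the solution responsible, and compare the conditions within each animal.

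**Decision:** Assay ordinary mixed wells without a washout, and choose the solution that preserves more total respiration.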